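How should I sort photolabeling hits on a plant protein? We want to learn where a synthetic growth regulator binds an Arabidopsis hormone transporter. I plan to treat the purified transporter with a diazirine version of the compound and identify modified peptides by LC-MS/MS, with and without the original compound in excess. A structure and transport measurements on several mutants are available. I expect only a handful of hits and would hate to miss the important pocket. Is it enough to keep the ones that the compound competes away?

Put those first, but keep the rest. Failure to compete does not exclude a neighboring drug pocket. In HCN1 channels purified in detergent, even a hundredfold excess of propofol does not clearly lower labeling of the S6 helix by its analog AziPm. Structural and mutational evidence nevertheless places a probable propofol site next to that adduct. This is one site with one probe and drug, so regard it as a possibility to check in your transporter.

Here is a practical scheme, although it has not been shown to choose better targets than your filter.

1. Tabulate every adduct you can reproduce. Label regions with poor coverage as untested.
2. Vary the probe concentration. For AziPm the series is 3, 10, 30 and 100 μM, which you can adapt. Look at how each peptide's labeled fraction changes instead of comparing absolute yields. A poorly ionizing peptide may give no usable curve.
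3. Compare 1 mM parent with matched vehicle at 10 μM probe, scaling down if solubility requires it.
4. Begin with sites that label at low concentration, level off and are protected. Lower any that lie in a domain whose deletion leaves the drug response intact.
5. Repeat the comparison for unprotected hits in replicate at 3 μM probe, if they remain measurable. Do not simply add more parent, which could reduce labeling nonspecifically. Follow a known protected peptide too, and correct the assay if it loses protection. A candidate that drops beyond replicate scatter moves up.
6. Call whatever persists an unresolved candidate. Persistence cannot tell you whether the probe binds more tightly, occupies the pocket along with the compound or only sticks nearby.

The step that matters most is to place those unresolved adducts on your structure alongside the transport data. Search one to two helical turns around each, and mutate wherever that independent evidence supports a pocket.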